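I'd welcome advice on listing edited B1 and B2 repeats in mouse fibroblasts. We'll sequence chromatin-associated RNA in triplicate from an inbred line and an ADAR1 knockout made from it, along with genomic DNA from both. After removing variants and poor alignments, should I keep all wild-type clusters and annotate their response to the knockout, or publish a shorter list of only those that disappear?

Most people would worry about DNA variants posing as edits, but your genomic sequencing covers that. What concerns me is that the shorter list expects one deletion to silence a whole process. Where two pathways give the same result, either can maintain it. Immunologists see this when certain adjuvants suppress cultured T cells through both nitric oxide and prostaglandin E2, so that blocking nitric oxide alone barely helps.

Your second pathway would be ADAR2. In human cells lacking ADAR1, it can support close to half of clustered Alu editing, especially in introns, and chromatin RNA is full of introns. The shorter list could therefore omit much real editing. Results differ among labs, so for your mouse repeats this needs testing.

Take the first option, and don't regard the knockout as unedited. Label reproducibly reduced clusters ADAR1-dependent and persistent ones unresolved. To settle those, delete ADAR2 in the knockout too and recount the same regions. Accept clusters that lose at least 85% of their wild-type editing in the double knockout, and reject those that it leaves essentially unchanged.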